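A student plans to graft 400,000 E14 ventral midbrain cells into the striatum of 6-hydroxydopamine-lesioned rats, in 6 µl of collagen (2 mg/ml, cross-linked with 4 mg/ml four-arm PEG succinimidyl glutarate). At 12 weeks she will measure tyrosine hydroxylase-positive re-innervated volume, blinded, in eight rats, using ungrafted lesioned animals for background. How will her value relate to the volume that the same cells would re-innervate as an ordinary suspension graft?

What does the stain actually report? It marks tyrosine hydroxylase in grafted dopamine neurons and their fibres, but also in any host fibres that survived the lesion. If the graft died completely, I would expect a needle track and the sparse residual staining seen in her ungrafted lesioned rats, so those animals provide the right background. Collagen contains no tyrosine hydroxylase, and any nonspecific staining of remnants would look quite different from a fibre halo.

Could the gel hide a good graft by trapping its axons? Six microlitres corresponds to a sphere of roughly 1.1 mm radius, and less along a needle track. Embryonic axons can cover that distance in days to a couple of weeks. To reduce the volume at 12 weeks, the gel would have to remain a barrier for much of the outgrowth period. Yet it is only about 0.6% solids, its collagen is open to cellular proteases, and the glutarate cross-links contain hydrolysable esters. I would expect a soft matrix that loosens over days to weeks, causing at most an early delay.

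I also wonder whether the cross-linker harms the cells, since its succinimidyl esters can react with surface amines. However, these groups are quickly consumed by collagen and hydrolysis, so exposure is brief and substantial killing is unlikely. In the other direction, the gel may improve retention and soften the local glial response, but it supplies no added trophic factor to prevent the heavy early loss of dopamine neurons typical of these grafts.

So I expect her re-innervated volume to be about the same as that from an ordinary suspension of the same cells, with any modest difference probably lost in the variation between grafts. Her value should be a fair measure of graft-derived innervation, although demonstrating equivalence directly would require a suspension group.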